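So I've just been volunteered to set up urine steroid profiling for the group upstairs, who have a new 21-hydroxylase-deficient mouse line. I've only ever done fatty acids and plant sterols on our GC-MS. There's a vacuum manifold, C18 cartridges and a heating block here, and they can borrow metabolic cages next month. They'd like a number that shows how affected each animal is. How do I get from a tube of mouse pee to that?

Aim for daily excretion of tetrahydroprogesterone carrying three extra hydroxyls (tentatively 6, 11 and 16). Mouse adrenals lack CYP17, and the accumulating progesterone gets heavily hydroxylated, so human markers like pregnanetriol won't work. Tetrahydrocorticosterone is a supporting marker for females only, as it can be undetectable even in healthy males.

1. Collect chilled, chow-free 24-hour urine, including sex-matched wildtypes.
2. Add deuterated steroid standard to 0.5 mL, load onto conditioned C18, wash with water, elute with methanol and dry.
3. Hydrolyse with Helix pomatia glucuronidase/sulfatase (acetate, pH 5, 55°C, three hours), then repeat the extraction.
4. Heat with 2% methoxyamine hydrochloride in pyridine (60°C, one hour), then trimethylsilylimidazole (100°C, overnight).
5. Extract into cyclohexane, wash with water and run full scan on your sterol column.

Pilot pooled urine first, looking for a mutant-enriched peak (calculated m/z 683, 652 and 562). Without an authentic standard, your number is semiquantitative. Validate against plasma progesterone/corticosterone, which is also your fallback.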